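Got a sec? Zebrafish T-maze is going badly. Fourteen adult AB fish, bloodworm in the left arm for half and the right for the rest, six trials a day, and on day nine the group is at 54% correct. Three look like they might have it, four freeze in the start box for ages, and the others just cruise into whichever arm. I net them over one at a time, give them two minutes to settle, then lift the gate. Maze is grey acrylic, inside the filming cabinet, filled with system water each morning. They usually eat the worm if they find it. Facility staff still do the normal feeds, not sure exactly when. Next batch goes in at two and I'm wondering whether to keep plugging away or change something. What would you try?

I'd change things, starting with handling. Four fish freezing suggests stress from netting and isolation, and the cruisers may not be hungry or have anything to tell the arms apart.

1. At two, move each fish in a beaker of water and allow five to ten minutes to settle. Check the maze temperature first, since water poured this morning may have cooled. Refresh it to match the home tanks, usually 26 to 28°C.

2. Ask staff when they feed, and label the tanks so these fish get their ration after testing. A motivated fish should take a worm within seconds.

3. Add fixed landmarks, such as stripes on one arm and spots on the other, because grey acrylic in a cabinet offers little to navigate by.

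4. Make errors cost something. Close the chosen arm, deliver the worm immediately if correct, and hold the fish for 30 seconds without food if wrong.

Use today as a check by offering a worm after settling. Refusing it in the maze but eating at home points to stress, refusing in both suggests fullness, and eager eating with random choices points to cues.

If freezing persists, give two or three days of free exploration with both arms baited, first in groups and then alone. Restart as a new phase, aiming for ten of twelve correct across two days.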